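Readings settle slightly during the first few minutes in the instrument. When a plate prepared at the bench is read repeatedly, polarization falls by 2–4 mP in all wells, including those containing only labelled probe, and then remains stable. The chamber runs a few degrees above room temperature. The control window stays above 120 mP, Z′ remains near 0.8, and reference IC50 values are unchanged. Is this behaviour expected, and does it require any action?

Yes, this is expected, and it needs no corrective action. As the plate warms to chamber temperature, viscosity falls and the probe tumbles faster, which lowers polarization slightly. The same shift in probe-only wells fits that explanation, and your window, Z′ and reference IC50 values show that the assay is performing well.

Carry on as you are, normalizing to the controls on each plate. If you want closer agreement in absolute mP between plates, let each sit in the chamber for five to ten minutes, or your observed settling time, before reading.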